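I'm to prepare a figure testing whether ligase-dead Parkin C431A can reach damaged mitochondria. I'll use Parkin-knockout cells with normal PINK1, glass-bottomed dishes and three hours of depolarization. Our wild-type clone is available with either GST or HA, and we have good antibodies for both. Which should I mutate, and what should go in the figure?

The obvious worry is that endogenous Parkin could help the mutant along, but the knockout removes that.

What remains is that I'll be judging a mutation through an added piece of protein. Additions can spoil contacts or create them, while the control readout looks fine. A bulky tag on an adenosine receptor's tail leaves antagonist binding intact but weakens signalling, probably by obstructing its G protein.

My reassuring readout would be wild-type translocation, and my troublesome addition is GST, which dimerizes. It is known to push the other way. C431A can't deposit the ubiquitin that PINK1 turns into more docking sites, so with HA it is recruited poorly. With GST it accumulates visibly, probably because each molecule bound to phospho-ubiquitin carries a partner. Clustering would suit me if I were trapping E2s, but here I'd wrongly dismiss the feedback.

I'll mutate both clones and let the HA pair answer the question. The GST pair will show the rescue, and GST-C431A with A320R should show that it needs phospho-ubiquitin binding. I'll include vehicle and count over 100 cells per condition in each of three experiments.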